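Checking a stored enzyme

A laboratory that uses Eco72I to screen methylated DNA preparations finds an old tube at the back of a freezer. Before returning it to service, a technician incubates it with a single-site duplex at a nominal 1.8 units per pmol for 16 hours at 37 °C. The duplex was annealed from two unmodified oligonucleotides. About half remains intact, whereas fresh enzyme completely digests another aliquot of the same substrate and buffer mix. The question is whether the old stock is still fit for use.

An incomplete digest points to the enzyme only when the substrate is fully susceptible. Healthy Eco72I can give a very similar lane with hemimethylated DNA, because a methyl group on either strand allows only partial cleavage, very roughly half under these conditions. A test substrate drawn from a methylation reaction would therefore require defined methylation standards before the enzyme could be blamed.

Here both strands are unmodified, so there is no methyl group to protect the site. The fresh enzyme also establishes that the duplex is properly annealed and the buffer suitable. The straightforward conclusion is correct: the old stock is underperforming.

Repeat the pair of digests to exclude a pipetting error, and discard the old tube if the difference persists. Where an estimate of remaining activity is wanted, prepare serial dilutions of both stocks and compare the smallest amounts that give complete digestion in a fixed time. Half cleavage does not imply half the activity, since the fresh enzyme may have finished long before the incubation ended.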